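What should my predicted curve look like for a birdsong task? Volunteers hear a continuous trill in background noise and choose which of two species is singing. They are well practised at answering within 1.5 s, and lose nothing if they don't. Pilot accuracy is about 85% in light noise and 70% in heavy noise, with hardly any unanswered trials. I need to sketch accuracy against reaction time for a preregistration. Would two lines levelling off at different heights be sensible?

Best answer: Draw both peaking early, then gradually converging on roughly 50% at 1.5 s, so the light-noise line falls further. Plateaus assume listeners keep a constant standard of evidence. Even a cost-free deadline can erode that standard, which is why nearly everything gets answered and the last answers are close to guesses.

This comes from visual motion tasks, and labs disagree, so test it. Fit each listener's trials with a two-segment logistic curve, evaluate it at 1.5 s rather than averaging the slowest bin, and check that omissions stay rare.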